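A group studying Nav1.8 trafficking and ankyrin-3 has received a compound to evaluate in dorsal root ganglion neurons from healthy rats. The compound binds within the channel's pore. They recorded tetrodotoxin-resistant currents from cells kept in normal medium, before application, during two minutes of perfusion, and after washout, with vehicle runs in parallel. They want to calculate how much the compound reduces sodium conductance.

Peak current is I = N × p × g × (V − Vrev), with N surface channels, open probability p, and unitary conductance g. Disrupting ankyrin binding probably lowers N by exposing newly delivered channels to endocytosis, so detecting it in uninjured cultures requires cAMP stimulation. This compound instead occupies the pore, silencing channels already present, and resting cells serve perfectly well. At a fixed voltage the driving force cancels, giving fractional inhibition = 1 − I(compound)/I(before). Calculate this for each cell as usual, correct for rundown using the vehicle runs, and check recovery on washout.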